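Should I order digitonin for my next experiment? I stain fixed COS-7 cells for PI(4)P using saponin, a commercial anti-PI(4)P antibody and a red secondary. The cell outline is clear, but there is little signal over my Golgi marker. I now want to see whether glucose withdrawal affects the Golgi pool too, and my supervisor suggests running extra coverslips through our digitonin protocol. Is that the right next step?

These images form wherever the detecting reagent can bind lipid that survives fixation and permeabilization, so the pattern depends on reagent and preparation together. Extra digitonin coverslips would be needless with recombinant SNAP-P4C, which shows the Golgi, endosomes and plasma membrane together in 0.5% saponin on ice after warm paraformaldehyde/glutaraldehyde fixation. You have an antibody, though, so faint Golgi staining with saponin is expected, and your supervisor is right. Use digitonin for the Golgi, keep saponin for the outline, and compare starved with fed cells separately under each protocol.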